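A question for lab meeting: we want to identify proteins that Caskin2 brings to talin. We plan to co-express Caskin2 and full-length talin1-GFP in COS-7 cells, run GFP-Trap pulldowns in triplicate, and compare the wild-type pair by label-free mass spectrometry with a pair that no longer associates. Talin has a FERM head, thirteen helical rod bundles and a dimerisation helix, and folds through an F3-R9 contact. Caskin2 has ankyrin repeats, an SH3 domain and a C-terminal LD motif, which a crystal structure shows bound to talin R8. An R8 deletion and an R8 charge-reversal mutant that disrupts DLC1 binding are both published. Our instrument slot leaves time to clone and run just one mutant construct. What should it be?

The bait is talin1-GFP, and the readout is whatever disappears from the beads when Caskin2 can no longer bind. For that loss to mean that Caskin2 brought a protein along, the mutation must leave talin's other interactions alone. Either partner could be mutated, so the question is which side of the interface does less collateral damage.

The published R8 deletion is tempting because it removes the crystallographic binding site. However, R8 also binds DLC1, RIAM and paxillin and contributes to actin and vinculin binding. Any of these could fall away and look like Caskin2 cargo. R8 is also inserted within R7, close to the R9 autoinhibitory contact, so deleting it might alter talin more widely.

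The charge reversal is gentler, but it is already known to disrupt DLC1 binding, which builds a false positive into the comparison. Nor does losing DLC1 guarantee losing Caskin2, since different LD helices can depend on different contacts. Triplicates would only make these errors reproducible.

Altering the Caskin2 LD motif leaves the bait identical in both arms, and it also removes any binding of that motif to other rod bundles. The ankyrin repeats and SH3 domain lie far away in the sequence, so their folding should be unaffected. Losing another partner of the motif matters little, because a helix buried against R8 is unlikely to carry cargo simultaneously. Endogenous Caskin2 could reduce the contrast, but overexpressed protein should dominate. Freed R8 may bind more of its other ligands, but those would rise in the mutant sample, opposite to the cargo I want. A single substitution might leave residual binding, so removing the short helix is safer with only one attempt.

I would clone Caskin2 with just the LD helix deleted, taking the boundaries from the crystal structure, and pair it with wild-type talin1-GFP. Before the instrument slot, I would blot one small pulldown and its inputs to confirm that the mutant is expressed comparably and no longer comes down. I am confident that Caskin2 is the right partner to mutate, and fairly confident that no second contact will sustain the association.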